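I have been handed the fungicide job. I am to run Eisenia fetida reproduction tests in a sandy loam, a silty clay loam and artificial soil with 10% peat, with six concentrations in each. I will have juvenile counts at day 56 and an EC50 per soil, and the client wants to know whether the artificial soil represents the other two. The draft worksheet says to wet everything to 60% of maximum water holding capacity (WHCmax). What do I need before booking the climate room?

I need retention curves. That shared 60% hides different suctions, and my silty clay loam could hold its water tens of times more tightly than the artificial soil. Soil type and water availability would be tangled in every EC50 comparison.

I'll use pF 1.6 (−40 hPa) throughout. That means about 55% of WHCmax for the artificial soil and perhaps 65–80% for the others.

So I'll pack triplicate samples like the vessels, measure dry bulk density and retention from pF 0 to at least 2.5, and fit van Genuchten curves. My gravimetric target is volumetric water content at pF 1.6 times water density, divided by dry bulk density. The fungicide goes into nearly dry soil, then I top up each vessel separately, counting existing water and dosing solution. After two days I'll check worm-free vessels, allowing 10% of target either way.

This moisture gives valid controls. I shouldn't promise more juveniles than at 60%, since that hasn't been shown, and the EC50s may still differ severalfold. I'm changing the worksheet to pF 1.6.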